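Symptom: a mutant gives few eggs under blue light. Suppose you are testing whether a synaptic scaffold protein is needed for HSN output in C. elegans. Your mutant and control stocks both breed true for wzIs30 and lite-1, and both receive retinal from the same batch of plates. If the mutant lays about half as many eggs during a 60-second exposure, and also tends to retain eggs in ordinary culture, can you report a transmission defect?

Possible cause: Two copies of wzIs30 disrupt HSN development in some animals, whereas HSNs look normal with one copy. The basis is informal observation of the worms, with no tally. A shared transgene controls for this only if it harms both stocks equally, and it is unsettled whether any mutant is more vulnerable. Discarding bloated animals is a poor remedy here, because your mutation itself causes retention.

Fix: Keep a transgenic and a nontransgenic version of each genotype, all homozygous for lite-1, with both mutant versions homozygous for the scaffold mutation. At 20°C, cross homozygous transgenic males to the matching nontransgenic hermaphrodites. Move fluorescent late L4 daughters to retinal and no-retinal plates, and assay 24 hours later. Start new crosses for each repeat, as selfing restores homozygotes.

Interpretation: Expect control heterozygotes to lay reliably. If mutant heterozygotes remain unexpectedly weak, examine HSNs in unselected animals of both genotypes, and switch transgenes if this one still leaves them abnormal. If the neurons look normal, report the reduced response using the heterozygote counts.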